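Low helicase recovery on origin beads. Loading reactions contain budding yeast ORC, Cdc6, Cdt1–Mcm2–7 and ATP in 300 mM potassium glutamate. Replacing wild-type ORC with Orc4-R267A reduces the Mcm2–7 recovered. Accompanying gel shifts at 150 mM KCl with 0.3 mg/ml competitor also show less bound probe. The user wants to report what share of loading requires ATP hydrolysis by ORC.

The mutant is already weak in the gel shift, before any helicase is involved. Despite normal-looking footprints in mild buffer, R267A loses the approximately sevenfold ATP enhancement of binding under these conditions. Assigning the whole loading deficit to hydrolysis would exaggerate its role.

1. With ORC alone, compare both proteins in loading buffer with ATP, ATPγS or no nucleotide (add apyrase first). Include Orc1 Walker A and disrupted-site controls.
2. Score single-ORC binding as shifted/(shifted + free), below saturation, and scale to wild type with ATP on the same gel.
3. Use wild type with ATPγS as the hydrolysis-suppressed reference. It should bind about normally. If the mutant fails beside it, the mutant has a separate binding defect.
4. Titrate ORC and salt in the loading assay, covering 250–350 mM potassium glutamate. Expect the mutant to fare worst at high salt. Crowded DNA on beads may hide weak affinity.

ATPγS cannot settle the loading question, because it also inhibits Cdc6 and Mcm2–7. If binding is impaired, report reduced loading without assigning a share to hydrolysis.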